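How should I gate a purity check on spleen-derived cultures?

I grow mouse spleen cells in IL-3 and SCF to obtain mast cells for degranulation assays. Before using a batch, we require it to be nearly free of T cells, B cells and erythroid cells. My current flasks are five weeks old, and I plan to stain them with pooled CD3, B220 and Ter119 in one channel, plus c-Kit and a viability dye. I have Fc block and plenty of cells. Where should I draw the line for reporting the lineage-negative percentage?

Best answer: Draw it from a tube containing your whole panel, with each lineage antibody swapped for a control matched in isotype, fluorochrome and concentration.

Mast cells bind antibodies nonspecifically, apparently through their granules, and Fc block may not prevent it. They then form a broad, dim population. The usual fluorescence-minus-one (FMO) control cannot reveal binding by antibodies it leaves out, so its gate could make you reject a clean batch. The error is roughly the mast cell fraction times the share of them crossing the gate. If nearly all your cells are mast cells and a third cross, you lose about 30 percentage points.

1. Give FcεRIα its own channel, and add CD11b and Gr-1 to detect myeloid cells.
2. Titrate heparin, choosing the lowest dose that brings isotype staining near the FMO without dimming true positives in fresh marrow.
3. For each condition and culture age, prepare a full stain, a lineage FMO and the isotype tube. Preincubate all three identically with heparin and Fc block. Keep another isotype tube without heparin.
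4. Set the boundary above the dim population in the heparin-treated isotype tube, for example at its 99.5th percentile. If you have no heparin, still gate on isotypes.
5. Estimate the artifact as the percentage of isotype-stained cells above the FMO boundary minus the FMO's own percentage. These events should be mostly FcεRIα-positive and decline with heparin. Otherwise, check dead cells, antibody excess and compensation.
6. Confirm that fresh marrow positives clear the boundary, and check other dim channels with their own isotypes.
7. Report lineage-negative cells separately as FcεRIα-positive and FcεRIα-negative.

The evidence is qualitative and comes from marrow cultures, and neither the titration nor the percentile is validated. Step 5 will show whether your spleen cultures behave similarly. If the FMO and isotype tubes agree, the FMO suffices.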